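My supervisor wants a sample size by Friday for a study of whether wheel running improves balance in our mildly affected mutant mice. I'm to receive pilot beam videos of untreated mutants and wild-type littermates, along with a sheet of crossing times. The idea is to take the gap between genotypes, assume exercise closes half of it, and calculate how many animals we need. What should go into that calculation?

A quick calculation from the time sheet could demand an enormous cohort, or suggest there is nothing to treat, when the mutants have a real deficit. Mice in at least one mildly impaired line often crawl over the beam about as fast as controls walk. I have to choose the outcome before I size anything.

First I'll set definitions: belly dragging or side clasping means a crawl, while a fall, jump or rescue means a failure. Then I'll label every pilot trial as walked, crawled or failed with genotypes masked, including attempts that have no time.

Next comes beam coverage. A gap can be visible at 10 and 8 mm but undetected at 12 and 6. If the pilot lacks that range, I'll request two training days and a test day with three filmed trials at each size, working downward. Practice and fatigue will be mixed in with diameter.

For every mouse I'll divide walks by attempts per size. I can then compare how many of each genotype walk at least two of three trials, using Fisher's exact test at 0.0125. I'll also extract times and hindlimb slips over the middle 70 cm of the 86 cm beam, separated by style.

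Other labs' results are mixed. Certain lines crawl and are slower or slip more too, and some deficits surface only or first on the thinnest beam. So I'll inspect crawls and failures at all sizes and compare same-beam times across genotypes and styles. That settles whether timing hides our deficit, but leaves its cause open.

Poor coordination seems likeliest, with fear, motivation and build as possible contributors. Before the proposal says coordination, I want weights, a strength test such as wire hanging, and ladder gait. That should cover step length, step timing and interlimb coordination, as ladder times and missteps might look ordinary.

If everyone walks, or times or slips clearly separate the genotypes, I'll calculate from those and report style too. If mutants walk less at normal times, I'll size the study to detect closing half the gap in the proportion of mice that walk.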